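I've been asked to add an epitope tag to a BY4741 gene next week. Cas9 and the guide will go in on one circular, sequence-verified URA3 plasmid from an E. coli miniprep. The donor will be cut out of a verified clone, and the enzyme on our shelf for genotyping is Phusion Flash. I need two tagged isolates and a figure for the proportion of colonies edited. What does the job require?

I'd think twice about Phusion Flash if it were making a Cas9 fragment for yeast to assemble into a plasmid. That fragment can join poorly, and colonies then grow with the marker and origin but without all the editing machinery. Here the plasmid enters whole and the donor comes from a digest. The polymerase only reads out the result, so our normal protocol is right.

I'll digest the donor clone and purify the insert, then co-transform it with the plasmid using lithium acetate, PEG and a heat shock at 42 °C. The cells will go on medium lacking uracil, with the usual no-DNA control.

Once colonies appear, I'll pick a dozen or so at random and amplify across the tagging site with primers outside the donor's homology arms, running the parent for comparison. The edited proportion is the number tagged divided by the number genotyped.

Then I'll streak out two positives, sequence across the tag to confirm the reading frame, cure the plasmid and freeze both isolates.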